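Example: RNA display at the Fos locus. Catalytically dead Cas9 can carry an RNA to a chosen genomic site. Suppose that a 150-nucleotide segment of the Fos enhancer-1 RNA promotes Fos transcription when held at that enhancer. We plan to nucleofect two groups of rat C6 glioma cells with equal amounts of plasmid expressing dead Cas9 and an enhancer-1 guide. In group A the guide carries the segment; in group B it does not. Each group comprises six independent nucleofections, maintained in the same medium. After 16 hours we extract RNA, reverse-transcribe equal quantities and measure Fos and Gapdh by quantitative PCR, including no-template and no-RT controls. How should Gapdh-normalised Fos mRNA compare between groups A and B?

I start with what guide-based display relies on. It was developed in transfectable mammalian cell lines and needs an extended guide that is transcribed intact, stays nuclear and still loads into dead Cas9. C6 cells nucleofect well, and 150 nucleotides is a modest cargo. A run of four or more Ts could terminate a U6-driven transcript, so I would glance at the sequence, but nothing given suggests one. Dead Cas9 might hinder the enhancer, but both groups put it at the same site.

I also wonder whether group A could raise Fos simply by making extra enhancer RNA. For that to rival tethering, molecules dispersed through the nucleus would have to match one held within tens of nanometres of its target. The tethered copy has a rough local concentration of micromolar or more, whereas a thousand free copies give only several nanomolar, and unloaded guides tend to be unstable. A substantial free-RNA effect seems unlikely, and it would push in the same direction anyway. A non-targeting guide carrying the segment would test the claim that location matters.

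Finally, Fos responds to handling and serum, but that burst subsides within a few hours and is shared by both groups. Sixteen hours allows Cas9 expression, and the short-lived Fos mRNA should track ongoing transcription.

Given the supposition, I expect Gapdh-normalised Fos mRNA to be higher in group A than in group B, meaning a lower Fos-minus-Gapdh Ct. The increase may be modest because untransfected cells dilute it, and its size cannot be predicted from these facts.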